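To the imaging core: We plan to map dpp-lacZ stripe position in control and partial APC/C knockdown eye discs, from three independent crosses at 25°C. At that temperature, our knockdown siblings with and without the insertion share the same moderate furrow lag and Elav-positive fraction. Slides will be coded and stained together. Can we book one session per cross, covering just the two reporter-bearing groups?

Reply: The booking depends on whether those two groups can represent animals without the marker. A construct that healthy tissue tolerates can push weakened tissue into a different phenotype, and dpp-lacZ can make a slow furrow fail altogether in an APC/C knockdown. Normal controls would not reveal that.

Such enhancement would, however, make your knockdowns with the insertion worse than their siblings without it. Yours are alike by measures independent of lacZ, at the temperature you will use. Their defect is also moderate, so further damage would have room to show. The reporter is reasonable to use under these conditions.

Please book the three sessions with the two groups as proposed. Keep acquisition settings constant, and compare stripe position between knockdown and control within each cross.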